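RNA stuck to an antibody-coated bead can survive both washing and a nuclease. When researchers electrically load vesicles held on such beads, this stray RNA makes pulsed and unpulsed samples look similar. Coating the beads with carrier RNA first helps reveal the real difference. Any carrier surface can make enough weak contacts to obscure the comparison an experiment was designed for.

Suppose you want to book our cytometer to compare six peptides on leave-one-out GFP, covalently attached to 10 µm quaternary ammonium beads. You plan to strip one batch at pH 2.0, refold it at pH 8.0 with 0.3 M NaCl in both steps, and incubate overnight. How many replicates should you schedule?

Your beads also present a large surface, and theirs is permanently positive. The molecule they might hold is the sensor, so we would expect lost signal where the vesicle assay gains it. All six peptides could look equally poor, and further replicates would only repeat that error. Carrier RNA has no established role here.

Our suspicion comes from positive Ubx protein fibers, where stripped GFP appears to stick through negative residues around its empty pocket and cannot rebind peptide. There, 1.0–1.25 M NaCl during both stripping and refolding restores sensing, while 0.5 M is inadequate and 1.5 M gives high background. Your beads may behave differently, so book a pilot first. Test 0.5–1.5 M in 0.25 M steps, applied at both stages, with and without a known binding peptide. If charge is blocking the site, extra salt should separate each pair. Choose the concentration with the best ratio, and set replicate numbers from the variation between independent preparations at that concentration.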